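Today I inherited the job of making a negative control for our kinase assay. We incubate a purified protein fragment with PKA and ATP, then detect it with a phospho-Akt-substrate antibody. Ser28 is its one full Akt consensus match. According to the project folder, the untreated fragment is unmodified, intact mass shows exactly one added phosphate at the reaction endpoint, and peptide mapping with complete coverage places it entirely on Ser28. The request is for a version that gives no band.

My first thought is S28A. Is there any reason one change wouldn't be enough?

It would fall short if the kinase phosphorylated several sites with upstream basic residues. This antibody can recognize PKA-type sites that lack the −5 arginine, so in that situation the remaining sites could keep the band alive and I would need combined substitutions.

Here, though, the fragment gains one phosphate, and the map puts all of it on Ser28 with no gaps in coverage. Any other basic site is unphosphorylated under our conditions and gives the antibody no phosphate to recognize. The ordinary single mutant is the right design, and I expect it to lose the band.

My plan is as follows.

1. I'll change Ser28 to alanine and sequence the whole insert.
2. I'll purify the mutant alongside wild type and check that it is soluble and runs at the expected size.
3. I'll incubate equal amounts of each with and without PKA, keeping the ATP, enzyme concentration and reaction time that were used for the mapping.
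4. I'll run all four reactions on one gel, probe with our usual antibody, and measure total fragment so that an empty lane can't be blamed on missing protein.
5. I'll divide each phospho-signal by total fragment and subtract the matching no-kinase value. Dividing the mutant's difference by the wild type's gives the retained fraction, which should be close to zero.

I don't need to hunt for the kinase, since we add purified PKA ourselves. Nor is there a reason to build double or triple mutants. If wild type gives its normal band and S28A stays at background, I'll aliquot the mutant as the assay control. One primer pair goes on today's order.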